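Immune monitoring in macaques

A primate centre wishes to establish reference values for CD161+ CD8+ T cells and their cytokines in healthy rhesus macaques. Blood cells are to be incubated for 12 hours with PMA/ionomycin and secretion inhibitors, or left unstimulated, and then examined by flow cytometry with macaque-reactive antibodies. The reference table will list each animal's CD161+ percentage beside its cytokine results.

In humans, such stimulation leaves fewer CD8+ T cells positive for surface CD161, so routine staining understates the resting percentage. Limited human evidence shows more positives when staining follows permeabilization. Macaques need their own check. Stain stimulated and unstimulated cells from one animal both ways, and compare within each order. Where the surface percentage survives stimulation, keep that stain. Where it declines, use post-permeabilization staining if this reduces the decline and normally negative cells remain negative, tabulating the result as combined surface and intracellular CD161. When neither succeeds, take CD161 values before stimulation.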